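Beads coated with a malaria protein are meant to show how well antibodies prompt immune cells to swallow the parasite. Yet live parasites are swallowed at much lower antibody doses. Their crowded, repetitive coat may engage antibodies better, although differences in handling could also explain it.

An isolated piece of HIV's envelope is likewise used to fish antibodies out of plasma and identify their targets. It leaves behind many that depend on a sugar site within that very piece, possibly because they prefer the complete envelope or its sugars differ. Both simplified reagents understate a real interaction.

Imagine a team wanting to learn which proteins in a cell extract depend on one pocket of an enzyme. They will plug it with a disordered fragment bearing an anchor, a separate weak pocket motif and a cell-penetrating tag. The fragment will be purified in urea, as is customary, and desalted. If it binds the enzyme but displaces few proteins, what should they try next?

This plug is another stand-in whose parts may have lost their natural presentation. What the intact coat or envelope may provide is here probably supplied by local structure, which aims the weak motif at its pocket. Without it, the fragment could hang from its anchor and leave the pocket mostly open, so proteins that need the pocket would seem independent of it.

The team should remake the plug. Evidence from a single protein pair indicates that even a fragment with no predicted domain may stay impaired once urea is gone. They should lyse cold and purify natively, then compare both preparations by competition with a fluorescent pocket probe. If urea was responsible, the native fragment should compete far better, even where overall binding differs only modestly.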